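Jackson-derived K18-hACE2 mice assumed to be C57BL/6J can carry the part of the mitochondrial redox gene Nnt that C57BL/6J lacks. An entire cohort can express the supposedly deleted exon 9. If you assign background, pool datasets or predict NNT protein from the strain label, you can misclassify every animal and mistake a background difference for an experimental effect.

The likely source is the line's C57BL/6J × SJL/J founders, with intact Nnt persisting through limited backcrossing. Expect colonies repeatedly backcrossed to C57BL/6J to largely lack exon 9. How common the intact allele is in newly purchased mice is not established. Checking is cheap, so include purchases and other lines founded on mixed backgrounds.

Background matters in K18-hACE2 mice. After SARS-CoV-2 infection, offspring of a single cross to C57BL/6N lose less weight and survive better than mice on C57BL/6J. Nnt may contribute, but other loci could be responsible, so matching Nnt alone does not guarantee comparable cohorts.

You can still assume the deletion when both parents are verified deletion homozygotes, or when a line was made and kept entirely on verified C57BL/6J.

Otherwise, test breeders or purchased mice with a PCR that distinguishes both alleles, alongside known deleted and intact controls. If you have RNA-Seq data, one way to check is as follows.

1. Take exon 2, which is retained, and exon 9 from a full-length Nnt transcript.
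2. Search each animal's reads for exact 31-base matches to each exon, for example with BBDuk. Count a pair once if either mate matches.
3. Read clear support for both exons as evidence of an intact allele, and ample exon 2 without exon 9 as homozygous deletion.
4. Before trusting a zero, multiply the animal's exon 2 count by the exon 9 to exon 2 ratio in similarly prepared carriers, then halve it to allow for heterozygosity. As a rule of thumb, this expected count should comfortably exceed five.

If exon 9 appears, confirm the allele and its zygosity in DNA, especially when reads are few enough to be contamination. Genotype individuals wherever the allele is segregating. Tabulate genotype against source and experimental group, including it as a covariate where it varies independently and reporting confounding where it does not.

Before you label, pool or compare these mice, establish their Nnt genotype from the animals themselves or their verified parents.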